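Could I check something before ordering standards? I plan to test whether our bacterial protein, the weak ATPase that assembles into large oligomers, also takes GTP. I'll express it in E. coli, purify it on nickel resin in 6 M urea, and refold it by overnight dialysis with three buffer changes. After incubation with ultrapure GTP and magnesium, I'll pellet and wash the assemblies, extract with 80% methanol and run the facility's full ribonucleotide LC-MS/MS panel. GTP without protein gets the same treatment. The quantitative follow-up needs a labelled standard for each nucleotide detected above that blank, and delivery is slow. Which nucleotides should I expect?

If the protein hydrolyses GTP, the washed assemblies should contain GDP and some residual GTP, with perhaps a little GMP. Stopping at guanine nucleotides, though, assumes that the protein enters the incubation empty, and I need to examine that.

Ultrapure GTP makes reagent contamination an unlikely source of other bases. The blank has no protein and essentially no pellet, however, so anything carried from E. coli will count as signal. Urea and dialysis would normally strip nucleotide from a small soluble enzyme that unfolds completely. Large oligomers can retain structure in 6 M urea, and they reassemble as the urea falls, potentially enclosing nucleotide at subunit interfaces. Three buffer changes remove only what comes free. Weak ATPase activity is no reassurance either, because slow turnover can reflect slow ADP release.

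The assay then concentrates those very assemblies, releases their contents with methanol and examines them with a detector sensitive enough to see a small fraction of occupied sites. For an ATPase made in cytoplasm containing millimolar ATP, the likeliest passenger is ADP, with some ATP or AMP. Added GTP might displace it from exposed sites but would be less effective at buried ones. Residual RNA could supply all four monophosphates, although that requires degradation, since methanol mostly precipitates intact RNA. I therefore rank cytidine and uridine nucleotides lower.

I would expect GTP, GDP if it is hydrolysed, and quite plausibly ADP with smaller amounts of AMP and ATP, even though none was added. I cannot be sure of that carryover, but it is likely enough to plan for given slow delivery. I would order labelled mono-, di- and triphosphates of both guanosine and adenosine, and extract a protein sample incubated without GTP to establish what the preparation brings with it.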